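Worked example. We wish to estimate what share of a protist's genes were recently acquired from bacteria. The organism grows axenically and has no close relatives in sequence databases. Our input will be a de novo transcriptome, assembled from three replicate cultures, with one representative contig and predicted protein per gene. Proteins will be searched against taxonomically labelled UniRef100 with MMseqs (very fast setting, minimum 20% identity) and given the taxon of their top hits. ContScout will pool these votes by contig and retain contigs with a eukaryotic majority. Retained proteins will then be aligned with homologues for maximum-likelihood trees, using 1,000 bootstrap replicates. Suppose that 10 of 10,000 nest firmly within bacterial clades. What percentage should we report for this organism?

The arithmetic gives 10 in 10,000, or 0.1%, but I want to know whether a recently acquired gene could reach that numerator.

I picture myself as one. I sit on a protist chromosome between ordinary eukaryotic genes, with a sequence that still resembles my donor's. If I am silent in culture, I vanish at RNA extraction, which already restricts the estimate to expressed genes. If I am transcribed, I leave my neighbours behind and am assembled into a contig carrying one protein.

Next I am searched against UniRef100. My host has no close relatives there that might share me, so my best hits are bacterial. ContScout then takes the vote on my contig. On a genomic contig, my eukaryotic neighbours would outvote me and I would be kept. Here I am the only voter, so I am discarded before anyone builds my tree.

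Stepping back, I ask how much this matters. Losing half the transfers would make the estimate twofold too low, and I expect to lose most, because a bacterial top hit is just what recent transfer produces. The ten survivors presumably had eukaryotic top hits through search error, mislabelled entries or similar genes in other eukaryotes, so they are an unrepresentative remnant. Bootstrapping cannot restore the rest. Could the discarded sequences be real contaminants? Some could come from reagents or sequencing carryover, but axenic growth makes wholesale contamination unlikely.

I would therefore report no percentage for the organism from this analysis. The 0.1% describes only the filtered set and is probably a substantial underestimate, by a factor these data cannot give. I would recover the discarded contigs, build their trees, and check host origin using genomic linkage to eukaryotic genes, introns or spliced leaders where present. I would then divide the validated transfers by all host genes in the transcriptome, including those restored, and report that as a share of expressed genes.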